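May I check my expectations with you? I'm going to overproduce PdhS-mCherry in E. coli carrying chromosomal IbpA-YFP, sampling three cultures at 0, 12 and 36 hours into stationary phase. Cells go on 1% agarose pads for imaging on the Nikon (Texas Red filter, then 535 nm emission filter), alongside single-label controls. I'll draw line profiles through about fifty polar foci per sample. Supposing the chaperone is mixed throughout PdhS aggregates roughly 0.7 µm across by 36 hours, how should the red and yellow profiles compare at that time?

I start with what a line profile relies on: the object must be large enough to resolve, and fluorescence must track the amount of protein. Both come easily for large, dilute cell compartments, so I want to check them for a small, dense bacterial aggregate.

With a high-aperture oil objective, I estimate a resolution of roughly 0.23 µm in yellow and 0.27 µm in red. A 0.7 µm body spans nearly three such widths. A uniformly filled sphere is thickest through its middle, so it gives a rounded central peak, whereas a surface coat would give a broader, flatter profile, probably with a shallow dip in good focus. The wavelength difference should alter the widths by only a few tens of nanometres at most. Misregistration between filters would need to approach a couple of hundred nanometres to suggest separate structures, which is more than I would expect, and multicolour beads would measure it.

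Next I wonder whether dense packing distorts the signal. YFP can transfer energy to nearby mCherry, which could dim the yellow appreciably. To carve out a false ring, though, quenching would have to be much stronger in the core than at the edge, and even mixing should lower the height without changing the shape. The aggregate is also far too thin to absorb much of its own light. Since both labels are genetically encoded, neither has to penetrate it as an antibody would, and your single-label controls cover bleed-through.

So at 36 hours I expect both profiles to show a single peak, centred at the same position and of similar width, roughly 0.5 to 0.6 µm at half height. Yellow may sit on a higher baseline from free IbpA-YFP, and the raw heights need not match. After subtracting local background and normalizing each peak, the curves should nearly overlap, without yellow shoulders or a central dip.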